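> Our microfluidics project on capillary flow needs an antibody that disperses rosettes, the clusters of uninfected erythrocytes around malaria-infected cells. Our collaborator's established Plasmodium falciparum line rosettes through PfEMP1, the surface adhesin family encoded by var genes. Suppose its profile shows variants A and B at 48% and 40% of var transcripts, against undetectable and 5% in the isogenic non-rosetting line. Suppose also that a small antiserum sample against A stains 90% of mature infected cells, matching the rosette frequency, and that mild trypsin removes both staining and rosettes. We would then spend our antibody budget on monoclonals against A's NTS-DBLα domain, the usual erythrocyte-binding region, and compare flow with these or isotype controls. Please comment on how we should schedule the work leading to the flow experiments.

Your schedule hinges on whether A is the adhesin, because the monoclonals cannot be redirected once made. A is absent from the non-rosetting line, its antiserum stains the expected fraction, and NTS-DBLα is a sensible domain. Differences in genetic background are an unlikely explanation in isogenic lines.

However, the rosetting line also has eight times the share of B. Trypsin does not separate the candidates, since it would probably strip both. The 5% of B in the non-rosetting line does not clear it either, as that could represent a small subpopulation whose rosettes go unnoticed.

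The numbers also sit awkwardly together. I know that each parasite usually expresses one var gene, so these transcripts would suggest roughly half A cells and two-fifths B cells. Yet 90% stain, remarkably close to A and B combined. The antiserum might recognise both variants, in which case an A-specific monoclonal could leave nearly half the rosettes intact. Alternatively, this line might express both in the same cells, and A could be a perfect marker while B does the binding. Or B transcripts might yield little surface protein, leaving your interpretation correct. Bulk transcript shares are imperfect cell counts, so I cannot choose among these, but staining alone establishes no adhesive function.

The direct question can be asked cheaply. Make the recombinant A NTS-DBLα that you would need as an immunogen anyway, use it to affinity-purify antibodies from the antiserum, and test them on live rosettes against matched control IgG. If the sample is too small, raise a modest polyclonal against the domain. Look for dispersal of nearly all rosettes, since a plateau near half would suggest two populations. Prepare the corresponding B domain and polyclonal alongside, so that a failure with A gives you a next target without another round of waiting.

I think A is plausible, but too uncertain to carry the whole budget. Schedule this disruption test first and develop the channels meanwhile. Commission monoclonals only against the domain, or domains, whose antibodies disperse the rosettes, and book the flow comparison once dispersing clones are available.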